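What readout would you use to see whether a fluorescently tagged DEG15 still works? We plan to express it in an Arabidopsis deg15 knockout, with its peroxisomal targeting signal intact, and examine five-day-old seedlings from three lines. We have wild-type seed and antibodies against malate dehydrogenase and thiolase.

You would naturally infer function from a cleavage product, which misleads wherever other activities can make the same thing. In a tube, malate dehydrogenase precursor is matured even by unrelated proteases or nonspecific DEG15. Bacterial enzyme therefore has to prove itself on thiolase and citrate synthase, and may fail despite calcium and calmodulin.

Your reaction, however, takes place in living plants, where malate dehydrogenase processing does depend on DEG15. The knockout accumulates precursor, and the full-length enzyme restores the mature form.

Use the ordinary complementation immunoblot. Run your three lines beside wild type and the untransformed knockout, probe with your two antibodies, and read the return of the mature bands as rescue.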